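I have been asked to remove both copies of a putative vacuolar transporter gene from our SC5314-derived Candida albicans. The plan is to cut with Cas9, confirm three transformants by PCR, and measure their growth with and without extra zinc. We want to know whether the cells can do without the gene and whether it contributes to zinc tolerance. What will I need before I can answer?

These growth curves will come from whichever cells repair the cut, lose both alleles, form a colony and pass my screen. That route can deliver nothing but clones with loss of heterozygosity (LOH) over most of the target chromosome, all with perfect deletion PCRs. It happens at KSR1 in this background, so I should check my gene too.

Three matching curves would not reassure me. All three clones could be homozygous for the same background alleles, and I would know neither whether the parent tolerates the deletion nor what caused the zinc response. The genome comparison therefore comes first.

1. I will freeze the immediate parent and keep unscreened control clones edited by the same method.
2. I will genotype a few parental heterozygous sites next to the gene and along both arms, in the parent, the controls and every null.
3. I will sequence each strain I mean to assay alongside that parent.
4. At every parental heterozygous site, I will plot alternate reads divided by total reads. Runs that move from around 0.5 to 0 or 1 mark LOH. I must zoom in on the gene's flanks to catch short tracts.
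5. In 500-base windows, I will calculate copy number as 2 × mean window depth / median nuclear depth. A homozygous stretch near two is copy-neutral, whereas a chromosome near one has lost its partner.

Any null that keeps the parent's heterozygosity and has no other suspect change can go forward. Without one, the controls guide my next attempt. LOH in them too would send me to another method or more clones. LOH only in nulls would leave essentiality undecided, and I would first try a conditional shut-off in a verified heterozygous strain.

Nulls with large LOH will be recorded as viable in that altered background, with confounded phenotypes. I am booking the sequencing now and holding the zinc assays until I have read it.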